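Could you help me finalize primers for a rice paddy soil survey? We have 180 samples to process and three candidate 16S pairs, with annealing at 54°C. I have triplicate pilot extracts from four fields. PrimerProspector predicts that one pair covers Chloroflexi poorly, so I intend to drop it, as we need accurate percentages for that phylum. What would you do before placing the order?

Keep that pair in the pilot. It could give too many Chloroflexi reads as well as too few, because their share depends on how they amplify relative to their neighbors in your soil.

1. Rescore all three pairs against a current database, adding total mismatch counts to the weighted scores. Counts may anticipate the reads better, though that rests on little evidence.

2. Sequence all twelve extracts with each pair at 54°C, and identify what each length peak contains before discarding any.

3. Put your main effort into qPCR of those same extracts for Chloroflexi, other abundant groups, and total bacteria. Check plasmid standards, efficiencies, and melt curves.

4. Calculate read share ÷ (group copies/total copies). Flag departures from one in either direction that exceed triplicate scatter, and check rank agreement across groups.

5. Order the pair that best combines qPCR agreement, depth-matched richness, consistent replicates, and few rice organelle reads.

If a Chloroflexi discrepancy decides the purchase, confirm it with shotgun data, since the qPCR assay may miss lineages too.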